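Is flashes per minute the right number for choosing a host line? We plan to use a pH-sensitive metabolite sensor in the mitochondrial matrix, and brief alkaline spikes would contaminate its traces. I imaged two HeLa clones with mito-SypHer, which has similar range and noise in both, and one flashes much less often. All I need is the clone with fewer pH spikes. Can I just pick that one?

Yes. Divide each cell's flashes by its recording time and compare clones across independent experiments.

Such counts mislead when they stand in for depolarizations, because a mitochondrion can lose potential without the usual pH response. For that question, you would record TMRM alongside SypHer, find the drops in TMRM, and report their rate and the share that flash. Your concern is the alkaline spike itself, which SypHer measures directly.

Flash findings vary between labs, so check that the ranking holds in your assay medium, then take the quieter clone.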